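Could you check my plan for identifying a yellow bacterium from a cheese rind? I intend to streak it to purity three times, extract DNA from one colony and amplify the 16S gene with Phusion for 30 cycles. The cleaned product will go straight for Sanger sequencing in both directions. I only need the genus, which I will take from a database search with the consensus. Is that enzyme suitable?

Yes, Phusion is suitable. Enzyme choice needs more thought when you amplify a mixed community and read individual molecules, because related templates form chimeras that can look like extra taxa, and high fidelity doesn't guarantee few of them. Your DNA comes from one pure isolate, so there is no second organism to contribute half a molecule. Direct Sanger sequencing also reports the majority base at each position, which hides scattered PCR errors. Run your 30 cycles, trim the poor ends of both traces, assemble them and assign the genus from the consensus.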